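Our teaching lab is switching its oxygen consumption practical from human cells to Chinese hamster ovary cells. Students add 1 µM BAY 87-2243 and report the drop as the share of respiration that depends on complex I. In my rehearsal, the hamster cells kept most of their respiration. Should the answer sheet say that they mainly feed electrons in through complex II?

Not yet, because their complex I may still be running. This inhibitor's effective dose can shift more than tenfold between models, and you will have to measure it for hamster cells. Run a series through 20 µM, going higher if needed and soluble. Use the first concentration at which maximal respiration, driven by optimized FCCP, is no greater than respiration after rotenone plus antimycin A. A large number doesn't itself imply poor specificity. Check that by confirming that it leaves the growth of matched complex I knockouts unaffected over three days with pyruvate and uridine.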